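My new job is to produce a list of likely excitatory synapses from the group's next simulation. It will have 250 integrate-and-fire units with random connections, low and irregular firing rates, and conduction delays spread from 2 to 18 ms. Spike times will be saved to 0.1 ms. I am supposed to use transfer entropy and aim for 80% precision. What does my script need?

A quick sort would put many anticorrelated, mostly unconnected pairs near the top, since transfer entropy is blind to sign. Dropping them can multiply the yield at my precision target by seven to nine, although that figure belongs to 20 ms bins.

I mustn't drop anything before settling the lag, though. In small, fast-firing simulated networks, true excitatory links can score negative once delays reach about two bins. My network is quieter, but those delays are reason to look. I'll inspect 1 ms cross-correlograms for positive peaks at plausible delays and try scoring each pair at its peak.

At that lag I'll count the joint spike (1) and silence (0) states, multiply the score by the sign of n11·n00 − n10·n01, and keep the positives.

Next I'll power-transform them to minimum skewness and regress out background, meaning the source's mean output score times the target's mean input score, with that pair omitted.

I'll check the whole script on a separate run with known wiring and take my threshold from there.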